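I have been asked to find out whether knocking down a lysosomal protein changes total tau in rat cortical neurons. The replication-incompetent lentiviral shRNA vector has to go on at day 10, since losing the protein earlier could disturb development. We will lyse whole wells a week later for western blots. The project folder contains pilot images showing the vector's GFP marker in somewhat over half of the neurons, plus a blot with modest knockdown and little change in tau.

Before interpreting tau, I need better coverage. A lysate pools every cell, so if four neurons in ten escape transduction, even perfect silencing leaves about 40% of the neuronal target. Any tau response gets diluted too.

Those dark neurons may just be hard to reach. By day 10 they have laid down hyaluronan-rich matrix, which seems to hold lentivirus back, and a different hairpin would face the same obstacle.

I'll make fresh bovine testicular hyaluronidase at 90 U/mL in complete medium. For a 600 µL well, I'll keep 400 µL of conditioned medium minus the vector volume, then add 200 µL of warm stock and the vector. That makes 30 U/mL, my ceiling, and I won't feed for at least 48 hours. Scrambled controls get identical treatment.

There isn't much evidence behind this yet, so I'll first compare 0, 10 and 30 U/mL, counting GFP among NeuN-positive cells after a week and checking death with propidium iodide and Hoechst. I also need enzyme-only wells. If digestion itself moves tau, I'll reduce or drop it.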